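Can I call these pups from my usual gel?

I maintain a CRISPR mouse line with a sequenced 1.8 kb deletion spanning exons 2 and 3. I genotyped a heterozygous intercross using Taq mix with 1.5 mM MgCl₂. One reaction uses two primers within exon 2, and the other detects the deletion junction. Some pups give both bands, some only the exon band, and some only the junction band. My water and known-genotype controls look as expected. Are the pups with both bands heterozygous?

Best answer: Yes. False wild-type bands become a concern when an allele differs by just a small indel under the primer, which Taq may extend anyway. That calls for trying both hotter annealing and roughly 0.8–1.0 mM MgCl₂, checked on known mutants because labs get mixed results.

Your deletion removes both exon primer sites entirely, leaving no nearly matching site on that allele. Keep your present mix and controls. Score both bands as heterozygous, the exon band alone as wild type, and the junction band alone as homozygous deleted.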